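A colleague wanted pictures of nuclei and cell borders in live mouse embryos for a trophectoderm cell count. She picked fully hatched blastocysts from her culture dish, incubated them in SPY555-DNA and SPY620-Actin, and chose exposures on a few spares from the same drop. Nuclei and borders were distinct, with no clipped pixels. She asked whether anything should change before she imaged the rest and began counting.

Nothing needs to change. With these dyes, weak labeling is a reported concern in mouse zygotes still enclosed by the zona pellucida. Dissolving that coat in acid Tyrode's can brighten them enough to require new exposures. Her blastocysts had fully hatched before staining, so there was no zona left to remove, and acid would only risk injuring them. Her pilot embryos also had the same preparation as those she will count. She should image the remainder at the chosen settings and count the cells as usual.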